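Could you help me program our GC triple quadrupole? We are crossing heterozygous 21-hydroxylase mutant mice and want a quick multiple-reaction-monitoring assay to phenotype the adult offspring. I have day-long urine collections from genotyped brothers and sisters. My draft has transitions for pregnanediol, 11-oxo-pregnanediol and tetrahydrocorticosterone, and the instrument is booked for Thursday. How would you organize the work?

Spend Thursday in full-scan mode, because your transitions would overlook the demonstrated marker. Mice hydroxylate their excess progesterone more heavily than human pathways suggest, and what distinguishes mutants of either sex is tetrahydroprogesterone bearing three more hydroxyls, provisionally at 6, 11 and 16.

1. Prepare methyloxime-trimethylsilyl derivatives and compare mutants with same-sex wildtype siblings, retaining unnamed peaks.
2. Search for an enriched compound with derivative mass 683 and fragments at m/z 652 and 562. These are calculated values that you must confirm.
3. Exclude its isomer tetrahydrocortisol using retention index and the complete spectrum.
4. Develop quantifier and qualifier transitions from ions you actually see. Call the assignment tentative and the assay semiquantitative unless you obtain authentic material.
5. Establish a cutoff for each sex, then challenge it with new genotyped litters and plasma progesterone. Support so far is limited to one line at one age.

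Keep tetrahydrocorticosterone as a secondary channel for the sisters. Even healthy brothers will read blank. Your pregnanediol channels can stay as exploratory measurements, since they have not been shown to fail.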